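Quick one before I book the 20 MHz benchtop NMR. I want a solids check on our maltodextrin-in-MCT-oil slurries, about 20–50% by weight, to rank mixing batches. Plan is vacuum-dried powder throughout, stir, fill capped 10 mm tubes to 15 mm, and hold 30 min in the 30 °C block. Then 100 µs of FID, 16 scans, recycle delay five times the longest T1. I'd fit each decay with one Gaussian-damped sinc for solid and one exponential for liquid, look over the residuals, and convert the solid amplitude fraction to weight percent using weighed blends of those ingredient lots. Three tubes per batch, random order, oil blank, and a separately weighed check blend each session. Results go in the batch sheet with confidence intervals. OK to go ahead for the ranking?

The measurement depends on solid and liquid protons losing their signals at very different rates. Dry maltodextrin is a rigid glass at 30 °C and decays within a few tens of microseconds, whereas MCT oil is fully liquid and barely decays over 100 µs. The window therefore captures both. Magnet inhomogeneity shapes the oil signal at longer times, but one exponential should describe this short stretch adequately.

The solid line shape deserves attention because the receiver dead time hides its beginning, so the amplitude must be extrapolated. Glassy carbohydrates show a dipolar beat that a plain Gaussian would miss, but the damped sinc accommodates it. Any consistent extrapolation bias is absorbed by calibration against the same ingredient lots, as is the difference in protons per gram between powder and oil. Unequal saturation is also unlikely, since waiting five times the longest T1 restores over 99% of the magnetisation.

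Water could mislead by adding mobile signal and softening the glass, making a damp batch appear lower in solids. Here the powder is vacuum-dried throughout, then surrounded by oil and capped, which leaves little opportunity for uptake. Maltodextrin is also essentially insoluble in MCT, so it will not disappear into the liquid component during the hold.

Settling is the most plausible remaining concern, because the powder is denser than the oil and has thirty minutes to sink. That matters chiefly when part of the sample lies outside the coil's uniform region. A 15 mm fill is short enough for a typical 10 mm probe to see essentially all of it, and the weighed blends share that geometry. Uneven sampling from the stirred batch would show up as scatter among the three tubes, while the separate check blend would reveal session drift.

None of these risks is likely to distort the ranking, so go ahead as planned. Confidence is high, with batches whose differences fall within the measurement uncertainty being effectively tied.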